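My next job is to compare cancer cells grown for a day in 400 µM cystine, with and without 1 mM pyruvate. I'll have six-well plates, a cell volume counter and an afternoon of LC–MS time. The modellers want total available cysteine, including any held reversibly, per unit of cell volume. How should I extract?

The obvious choice is to cap thiols with N-ethylmaleimide (NEM), which gathers more than one pool into a single peak. Such a sum exaggerates any one component it is taken to represent. Pyruvate binds cysteine reversibly, and NEM pulls it back out, so a fall in free cysteine can vanish from the results.

That error requires someone to read the peak as free cysteine alone. The modellers have asked for the sum, so recovering the bound portion is exactly what I need.

I'll use NEM as usual. After two ice-cold saline washes, I'll scrape each well into 500 µL of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7. Then I'll centrifuge, dry, reconstitute in proportion to cell volume, and report Cys–NEM as total available cysteine.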